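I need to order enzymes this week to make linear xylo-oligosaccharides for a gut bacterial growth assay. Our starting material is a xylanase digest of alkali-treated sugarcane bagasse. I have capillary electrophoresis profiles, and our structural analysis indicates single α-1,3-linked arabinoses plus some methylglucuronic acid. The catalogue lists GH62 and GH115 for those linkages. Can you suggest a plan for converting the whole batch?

Hold the bulk order until you know how those side chains are spaced. Even with the right linkage, an arabinose whose neighbouring xylose bears arabinose or glucuronic acid can resist GH62. Buying more or incubating longer may achieve nothing, and your bacteria would then receive branched sugars that you believed were linear. GH115 can also stall when arabinose sits next to its target.

1. Obtain small amounts of GH62 and GH51, and try them on characterised substrates with separated and adjacent branches. Published experience is uneven, so your preparations may behave differently.
2. Treat separate portions of your digest with each, keeping a third untreated. Peaks that yield only to GH51 probably contain crowded arabinose.
3. If you find such peaks, choose GH51 for production. Follow it with GH115 in a pilot, checking that the acid actually comes off once the arabinose has gone.
4. Scale up when the products migrate with the expected linear standards and NMR shows no remaining branches. Migration alone is insufficient, because a branched fragment can run near a linear one.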